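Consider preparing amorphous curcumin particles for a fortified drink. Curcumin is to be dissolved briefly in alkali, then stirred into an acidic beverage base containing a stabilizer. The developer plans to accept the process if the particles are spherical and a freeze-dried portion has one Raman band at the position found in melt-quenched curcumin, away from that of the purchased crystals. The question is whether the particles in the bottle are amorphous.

Acidification leaves curcumin supersaturated, and the phase that separates gives bands set by its molecular conformation and packing. A crystal form outside the reference collection can share a band with the melt, as it does in dried (S)-ibuprofen precipitate. Wet spheres of that drug can also contain crystals. Curcumin will not necessarily follow suit, but neither acceptance criterion excludes it.

Examine the drink itself, just after mixing and again after the intended storage period. Sample suspended particles and sediment separately, and keep both wet. Collect full spectra, using near-infrared excitation to limit fluorescence, and subtract the beverage background. Compare them with both references, including the region from 2850 to 3100 cm⁻¹.

Next, test independently for order by rotating the same particles between crossed polarizers. Use powder diffraction on a wet concentrate if they are too small to resolve, or if birefringence or extra or sharper peaks appear.

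Accept the process when fresh and stored particles both match the quenched melt across the spectrum and show no crystalline order.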